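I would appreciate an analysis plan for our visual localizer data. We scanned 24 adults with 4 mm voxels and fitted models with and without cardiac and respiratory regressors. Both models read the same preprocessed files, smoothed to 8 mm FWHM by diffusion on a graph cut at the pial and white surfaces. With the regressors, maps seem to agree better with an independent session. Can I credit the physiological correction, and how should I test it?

Yes, provided the gain survives an ordinary paired analysis. Surface-constrained smoothing on coarse voxels complicates matters when its competitor is a volumetric Gaussian: at equal FWHM it pools fewer voxels, so it can score better merely by smoothing less. Your two models read the same smoothed files. Their averaging weights are identical, and you have no need for a noise-matched Gaussian or a sweep of widths.

1. Fix one reference map per participant from the independent session, and use it for both models.
2. Apply the same analysis mask and thresholding rule throughout, accounting for the degrees of freedom used by the extra regressors.
3. Calculate Dice overlap for the thresholded maps, plus correlation and absolute error for the effect estimates.
4. Subtract the uncorrected score from the corrected score within each participant. Report the mean difference with a confidence interval and a paired t test or sign-flipping permutation test.

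Describe the result as the effect of physiological correction under your preprocessing, and state how the reference was modeled.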